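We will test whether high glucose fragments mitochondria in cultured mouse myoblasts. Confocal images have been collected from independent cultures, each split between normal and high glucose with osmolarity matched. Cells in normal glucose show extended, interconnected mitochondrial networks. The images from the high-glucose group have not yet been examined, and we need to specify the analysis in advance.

The primary outcome will be form factor, calculated as perimeter²/(4π × area), with a reduction interpreted as fragmentation.

This interpretation depends on the starting morphology. Where control mitochondria are nearly round, budding during division can increase the index, and an independent size measurement is needed to establish the direction of change. Our controls contain extended networks, whose scores have ample room to fall as they break apart. We will therefore use the standard confocal analysis without adding electron microscopy.

An analyst unaware of treatment will apply one segmentation procedure to all files and check the outlines against the original images. Object scores will be averaged within each cell, and cell values within each culture and condition. We will estimate the paired difference between glucose conditions and its 95% confidence interval, treating the independent culture as the replicate.

A clear reduction under high glucose will be reported as a more fragmented network. Because the images capture a single moment, we will draw no conclusion about fission or fusion rates.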